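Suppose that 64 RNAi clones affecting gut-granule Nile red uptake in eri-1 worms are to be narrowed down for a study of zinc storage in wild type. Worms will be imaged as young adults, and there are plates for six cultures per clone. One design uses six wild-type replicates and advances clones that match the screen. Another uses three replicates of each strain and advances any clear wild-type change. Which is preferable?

The first design defines success as agreement with an artificially susceptible system. Susceptibility, however, can affect how completely a function is removed and from which tissues, and either could plausibly invert the response.

With eri-1 as the standard, a clone that strongly alters wild-type granules in the contrary direction would never reach the zinc study. Extra replicates would not save it, or distinguish a strain difference from a batch difference.

The second design is better, because a few reversals are to be expected among the many diminished effects. Match stages, calculate log2 ratios to each strain's own empty vector, and use two-sided intervals. Class a clone as reversed when zero separates the two intervals, and confirm it independently. Then weaken its knockdown in eri-1 by mixing in empty-vector bacteria. A switch to the wild-type direction suggests depth, while no switch calls for comparing gut-restricted and neuronal RNAi.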